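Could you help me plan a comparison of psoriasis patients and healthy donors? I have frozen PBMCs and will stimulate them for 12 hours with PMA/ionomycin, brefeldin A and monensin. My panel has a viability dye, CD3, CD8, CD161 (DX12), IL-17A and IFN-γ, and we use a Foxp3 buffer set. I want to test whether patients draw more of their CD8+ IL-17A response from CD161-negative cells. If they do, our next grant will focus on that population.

A hasty analysis would overstate the CD161-negative response and could build your grant around misclassified cells. PMA/ionomycin sharply lowers surface CD161, apparently by internalization, so conventional surface staining puts many responders in the negative gate. You cannot assume that this error is equal in patients and controls. The essential change is to stain CD161 after permeabilization, when DX12 can still bind and recovers at least some of the signal.

1. Keep an unstimulated aliquot from every donor and process it identically.
2. Apply viability dye, then stain surface CD3 and CD8.
3. Fix and permeabilize with your Foxp3 set, and block Fc receptors.
4. Add DX12 together with anti-IL-17A and anti-IFN-γ in permeabilization buffer for 30 minutes at 4°C.
5. Wash twice in that buffer and acquire. Gate with permeabilized fluorescence-minus-one controls, and inspect an internal CD161-negative population for nonspecific binding.
6. For each donor, divide CD161+ IL-17A+ CD8+ T cells by all IL-17A+ CD8+ T cells. Subtract this from one and compare the groups, stating that you measured combined surface and intracellular CD161.

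The size of the bias is poorly established, so first try both staining orders in a few donors from each group. Calculate retention as the stimulated CD161+ frequency divided by the unstimulated frequency. Staining after permeabilization should move it toward one. If it stays low, examine cell death and shorten the stimulation. In unstimulated cells the orders should roughly agree. A drop after permeabilization suggests epitope damage, and a rise suggests background or an existing intracellular pool.

Recovery may be incomplete, and some signal may be new protein trapped by the transport inhibitors. Before your grant claims that producers started out CD161-negative, sort by CD161 and then stimulate.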